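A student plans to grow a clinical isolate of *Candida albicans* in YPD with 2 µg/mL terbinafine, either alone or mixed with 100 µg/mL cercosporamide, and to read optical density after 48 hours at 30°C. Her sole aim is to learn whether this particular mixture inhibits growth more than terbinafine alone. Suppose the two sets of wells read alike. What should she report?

Each reading reflects the net effect of everything in the well. That causes trouble when the result is used to judge Pkc1. In one clinical isolate, cercosporamide fails to enhance terbinafine although staurosporine succeeds, and deleting *PKC1* makes laboratory strains hypersensitive. A question about the kinase therefore calls for staurosporine, backed by genetics.

This student, however, is asking only about the mixture, and her result answers that whatever its cause. She should compare blank-corrected replicate wells with matched solvent, then report that adding cercosporamide gives no detectable extra inhibition at these doses.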